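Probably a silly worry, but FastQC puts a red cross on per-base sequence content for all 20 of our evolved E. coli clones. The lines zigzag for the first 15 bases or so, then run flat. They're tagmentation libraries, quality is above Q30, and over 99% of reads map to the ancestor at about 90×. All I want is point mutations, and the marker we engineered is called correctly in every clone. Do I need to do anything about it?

No, you don't need to do anything. That zigzag is the normal signature of tagmentation. The Tn5 transposase has a mild sequence preference where it inserts, so the first 15 or so positions have a skewed base composition, and FastQC flags it because it expects random fragmentation.

Those bases are real genomic sequence, read correctly. Trimming them would throw away good data without changing where the reads start. With flat lines afterwards, over 99% mapping, 90× coverage and your marker called in every clone, the data are in good shape for finding point mutations.

Carry on with your usual adapter trimming and variant calling. If you haven't settled on a caller, breseq in its default consensus mode is made for evolved E. coli clones. If you have reads from the ancestor, run those through too and subtract their calls, so that differences already present at the start aren't counted as evolved mutations.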